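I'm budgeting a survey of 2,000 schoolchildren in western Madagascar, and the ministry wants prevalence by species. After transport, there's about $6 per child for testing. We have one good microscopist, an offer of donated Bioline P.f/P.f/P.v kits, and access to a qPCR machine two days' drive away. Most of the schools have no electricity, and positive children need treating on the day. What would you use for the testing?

I'd use the donated kits to guide same-day treatment, and qPCR on dried blood spots from every child for species prevalence. The kits miss light infections and cannot identify malariae or ovale, which can trigger the Pf-pLDH line alone. Record that pattern as "malaria positive, species unresolved" and treat with an ACT. This cross-reaction may not occur everywhere, so check each line against qPCR, and recall children with ovale to assess relapse prevention.

Collect three spots from the same finger prick, dry fully, and bag with desiccant for unrefrigerated transport. Screen with Plasmodium 18S qPCR, then type positives for all four species. Allow roughly $1 per child for collection, $3 for Chelex extraction and screening, and $2 for typing, repeats and drugs, subject to local quotes.

If that's too tight, screen pools of five, accepting some lost sensitivity, or test a random subsample regardless of RDT result. Save your microscopist for films from RDT positives and 10% of negatives.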